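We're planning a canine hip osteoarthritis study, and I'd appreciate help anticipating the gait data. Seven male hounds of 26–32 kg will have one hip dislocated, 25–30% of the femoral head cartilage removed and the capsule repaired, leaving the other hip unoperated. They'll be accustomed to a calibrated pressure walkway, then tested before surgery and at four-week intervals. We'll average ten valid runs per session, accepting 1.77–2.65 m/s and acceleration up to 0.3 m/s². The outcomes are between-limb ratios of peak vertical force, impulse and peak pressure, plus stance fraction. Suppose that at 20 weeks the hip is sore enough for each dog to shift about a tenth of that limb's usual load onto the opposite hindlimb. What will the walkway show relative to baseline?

Because the load leaving one hindlimb arrives on the other, both sides of your ratio move. The operated limb carries 0.9 of its usual load and the opposite limb 1.1, giving about 0.82.

Speed could interfere, since your window is fairly wide and faster trotting raises peak force while shortening contact. However, both hindlimbs are measured in the same pass, so these changes largely cancel. Speed would have to affect the two sides differently by nearly 20% to hide the result, whereas a few percent is more plausible with ten averaged trotting runs. Stance fraction is more exposed, so compare it at similar speeds.

The surface and handling also deserve a look. The mat can read absolute force low, but does so for both paws, and leash pull should cause only a small asymmetry in accustomed dogs. Dislocation and capsule repair can themselves cause lameness, but anaesthetic, perioperative analgesic and wound effects should be gone by 20 weeks. Any lasting surgical effect is part of the model's real load shift.

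Expect the operated-to-unoperated ratios for peak vertical force and impulse to fall from about 1.0 to roughly 0.8, which should be clearly detectable in seven dogs. Impulse may fall slightly further if stance shortens. Peak pressure should move in the same direction, probably by less, because pad contact area shrinks with load. Stance fraction should be unchanged or slightly lower on the operated side. The roughly 18% asymmetry represents a 10% unloading of that limb.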